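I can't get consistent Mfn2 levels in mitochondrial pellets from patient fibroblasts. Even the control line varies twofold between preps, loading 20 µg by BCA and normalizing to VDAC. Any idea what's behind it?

My first suspect is Mfn2 loss during the prep. It is exposed on the outer membrane and readily ubiquitinated or clipped, whereas VDAC is much more stable, so differences in handling time change the ratio. Scrape into ice-cold buffer containing protease inhibitors, 1 mM EDTA, 10 mM fresh NEM and 10 to 20 µM MG132. Process a few samples at a time, on a fixed schedule, and denature the pellets immediately after taking a BCA aliquot.

Next is real variation between cultures, since fibroblast Mfn2 can shift with confluence, senescence and stress. Seed equal numbers, feed 24 hours before harvest, collect at 70 to 80% confluence and keep lines within a few passages of each other. Check for mycoplasma if you haven't recently.

The third is the measurement. VDAC can easily saturate at 20 µg of mitochondrial protein, and crude pellets contain variable amounts of ER and other material, so equal protein doesn't mean equal mitochondria. Run 2.5, 5, 10 and 20 µg to find the linear range for both antibodies, and check against a total protein stain and HSP60 or SDHA. If your isolation buffer contains BSA, wash it out before the BCA, because carryover can dominate a small pellet.

To separate these, first rerun your existing control preps together on one gel at a linear load. If they agree, the problem was the blot. Otherwise, take three independent harvests, lyse part of each directly in hot SDS and fractionate the rest. Steady lysates with variable pellets implicate the prep, while variation in both points to the cultures. On a long exposure, a ladder above Mfn2 suggests ubiquitination and smaller bands suggest proteolysis.

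If you only need to compare Mfn2 abundance between patients and controls, I'd use the direct SDS lysates anyway. They need far fewer cells, and a mitochondrial marker still corrects for mitochondrial mass.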